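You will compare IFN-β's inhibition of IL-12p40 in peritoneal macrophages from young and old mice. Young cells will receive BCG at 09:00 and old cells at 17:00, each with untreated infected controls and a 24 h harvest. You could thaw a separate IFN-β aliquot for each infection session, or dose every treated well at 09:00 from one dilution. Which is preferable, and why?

Model answer: Dosing together equalises the reagent but gives the groups unequal delays before stimulation. Because cells keep responding during a delay, it can alter even the sign of a treatment's effect.

Only the old cells would have eight hours of advance exposure. Any resulting rise in p40 would be misread as an age-related loss of inhibition.

In marrow-derived macrophages with *M. tuberculosis*, IFN-β at infection decreases p40 and TNF-α, yet 8–12 h of pretreatment increases them despite higher IL-10, probably by priming. For peritoneal cells and BCG this remains a suspicion, but it justifies separate aliquots. Take them from one lot and add each with the bacteria. To learn whether the reversal applies here, compare 0 h and 8 h leads within each age group, normalised to its own controls.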